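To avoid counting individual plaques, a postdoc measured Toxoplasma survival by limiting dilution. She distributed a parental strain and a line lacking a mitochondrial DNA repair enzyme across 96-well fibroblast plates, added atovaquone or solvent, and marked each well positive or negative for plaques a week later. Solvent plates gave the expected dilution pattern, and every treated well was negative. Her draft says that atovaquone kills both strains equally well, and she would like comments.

The draft treats a negative well as a well without living parasites. That is unsafe for a mitochondrial repair mutant, which may survive atovaquone but expand too slowly to make a plaque in seven days. Limiting dilution depends on visible growth just as plaque counting does. The essential correction is to score treated plates at about day 12, with the drug left on. Washing it out early would measure recovery instead.

1. Inoculate confluent fibroblasts with the dilution series, and allow 4–5 hours without drug so that treatment does not affect invasion.
2. Aspirate, then add atovaquone, preferably at several concentrations from 1.5 to 3 μM. Put matched solvent on separate plates.
3. Leave scoring plates still. Search heavily inoculated spare wells at high magnification on days 5 and 7. Healthy vacuole clusters in an intact monolayer call for more time.
4. Fix one treated set on day 5, and fix solvent plates at days 5–7.
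5. Fix the main treated plates of both strains together around day 12. Use methanol and crystal violet, and accept even a small plaque under the stereomicroscope as positive.
6. At a dilution giving both positive and negative wells, calculate plaque-forming units per parasite as −ln(fraction of negative wells) / parasites added per well. Each strain's percent survival is 100 × its treated value / its solvent value. Report both scoring days.

Plentiful early positives suggest resistance, while positives that emerge only late suggest tolerance. Retest survivors from an unfixed well, looking for high survival and the same lag as evidence of a population-wide trait. Include unrelated drugs for the same duration and a complemented line, whose rescue may be incomplete.

This schedule derives from plaque assays on one lineage, so verify it with the spare wells. Late positives cannot separate slow division from dormancy followed by regrowth as the drug decays.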